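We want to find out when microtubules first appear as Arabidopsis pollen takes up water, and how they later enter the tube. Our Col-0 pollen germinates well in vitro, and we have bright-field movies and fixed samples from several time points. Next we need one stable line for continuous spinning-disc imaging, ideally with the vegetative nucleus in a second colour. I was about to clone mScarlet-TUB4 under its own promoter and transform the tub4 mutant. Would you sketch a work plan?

Change the marker to the MAP4 microtubule-binding domain (MBD). Your mScarlet-TUB4 can label tubes, but tagged tubulins stay largely diffuse in grains, even under native promoters in their own mutants. You would miss the first assembly. A stronger promoter is unlikely to help, and EB1 fusions also fail in this pollen.

1. Build LAT52::mCherry-MBD in pCAMBIA1300, with the fluorophore at the N-terminus. Verify the domain's source before ordering, since the pollen marker was described as Arabidopsis-derived but conventional MAP4 is mammalian.
2. Transform wild-type Col-0 and add pollen-expressed H2B-GFP for the nucleus. If your nuclear marker is red, use mEGFP-MBD.
3. Select a moderately fluorescent line with filaments in both grains and tubes, and make it homozygous.
4. Compare both stages with anti-β-tubulin staining of wild-type pollen. Discard lines with excess bundling.
5. Confirm that germination, tube growth rate and fertility are normal, as expected at moderate expression. This cannot replace staining, because tubes grow almost normally without microtubules.
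6. Check that filaments vanish after about 15 minutes in 1.5 μM oryzalin.
7. Start recording dry grains in a humid dish, then add germination medium containing 0.5% agarose.

Diffuse signal is normal while the grains are dry. Within a minute or two of wetting, faint microtubules should appear around the vegetative nucleus and sperm cells, later forming a central cage. Expect them to enter the tube when it is roughly 6.5 μm long. Growing tubes should have long shank bundles, short subapical microtubules and an almost empty apex.

The evidence is limited, qualitative and mainly in vitro, and other labs' results are mixed, so let your own staining decide whether to trust the line. Expect only approximate agreement. MBD may favour certain microtubules or subtly alter their dynamics, which makes your TUB4 construct a useful cross-check in tubes.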